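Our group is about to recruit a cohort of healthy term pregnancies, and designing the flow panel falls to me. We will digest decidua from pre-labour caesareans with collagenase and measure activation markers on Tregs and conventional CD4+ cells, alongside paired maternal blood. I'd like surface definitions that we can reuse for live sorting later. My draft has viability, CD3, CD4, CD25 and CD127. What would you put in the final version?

Include CD26, and start by defining decidual Tregs as CD25-high CD26-low and decidual conventional cells as CD25-low/intermediate. Retain CD127 for the blood samples, where the usual gates apply. In digested term decidua some Tregs express it, so demanding CD127-low would remove those above the line from your activation measurements.

Is this certain to work better? No. You can count on CD26 as a workable way to enrich decidual Tregs, with roughly four in five gated cells expressing FOXP3 and Helios. Whether it improves on CD127 isn't established, and different labs have had different results.

Before recruitment, therefore, run your draft panel plus CD26 on an aliquot of digest, fix the cells, and stain for those two factors. Give the CD26-low and CD127-low gates the same CD25-high limit. Compare the proportion of each gate that is double-positive, and the proportion of all double-positive CD4+ cells that each captures. Only the second tells you what is being missed.

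Reserve channels for both markers, and let that pilot fix the decidual gate for the whole cohort.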